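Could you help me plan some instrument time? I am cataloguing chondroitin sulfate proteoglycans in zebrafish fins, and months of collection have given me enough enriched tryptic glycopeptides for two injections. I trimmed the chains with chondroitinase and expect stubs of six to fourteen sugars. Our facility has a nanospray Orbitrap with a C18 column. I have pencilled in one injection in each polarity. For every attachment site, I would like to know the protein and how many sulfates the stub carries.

Make both injections positive, and let the second be a replicate. One run can answer both questions, because protonated glycopeptides appear to keep most of their sulfate through soft ionization. They shed it heavily once HCD fragmentation begins. A negative run would spend half your material on poor peptide spectra.

First, use a spray near 1.8 kV, survey m/z 600–2000 at 120,000 resolution, and fragment charges 2+ to 7+ at 30% and 40% energy.

Second, search semitryptic peptides with serine additions of 993.2809 + 379.1115k + 79.9568s, treating the whole glycan as a neutral loss. Here k counts disaccharides beyond the hexasaccharide, and s, the sulfate count, runs from zero to k + 3.

Third, require three b/y ions, the bare peptide or linker ladder, and m/z 362.11. Take s from the intact precursor mass, since fragments undercount. Check for phosphoxylose at peptide plus 212.0086 Da.

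Finally, test your own source, as a direct polarity comparison is lacking. Separated peaks for successive sulfate counts support real glycoforms. Substantial, exactly coeluting lighter peaks call for softer settings and make your counts minimums.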